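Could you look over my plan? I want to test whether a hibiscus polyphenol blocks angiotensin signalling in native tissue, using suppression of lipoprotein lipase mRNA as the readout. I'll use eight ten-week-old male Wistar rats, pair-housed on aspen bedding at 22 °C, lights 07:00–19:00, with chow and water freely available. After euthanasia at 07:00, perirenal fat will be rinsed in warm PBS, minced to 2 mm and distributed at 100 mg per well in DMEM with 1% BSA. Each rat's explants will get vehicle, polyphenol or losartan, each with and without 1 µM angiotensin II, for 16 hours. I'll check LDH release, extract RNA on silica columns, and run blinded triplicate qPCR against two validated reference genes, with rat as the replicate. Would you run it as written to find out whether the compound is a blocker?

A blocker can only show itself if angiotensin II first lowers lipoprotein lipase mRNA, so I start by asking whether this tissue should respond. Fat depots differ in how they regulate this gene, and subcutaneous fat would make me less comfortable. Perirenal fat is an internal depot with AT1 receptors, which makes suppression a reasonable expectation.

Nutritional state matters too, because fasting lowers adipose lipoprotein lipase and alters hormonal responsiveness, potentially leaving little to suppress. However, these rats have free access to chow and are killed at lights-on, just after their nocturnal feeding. Is being fed enough, though? The plan assumes that fat from a fed rat is ready to respond at any hour, and that sixteen hours in a dish erases whatever state it arrived in. That feels safe because the rats have just eaten, the angiotensin dose is large and every comparison is made within one animal. Yet pairing only removes differences between rats, and a large dose cannot make up for a missing relay inside the cell.

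Whether that happens at 07:00 is not something I can work out from principles. Measurements in this preparation suggest that perirenal fat taken at lights-on shows no detectable suppression, whereas fat taken around the middle or end of the light phase does. The likely reason is that phospholipase C β4, which carries the inhibitory signal, is more abundant then. The evidence is thin and gives no exact optimum, but your schedule risks an assay with nothing for either the polyphenol or losartan to block.

I would collect at 13:00, six hours after lights-on, with chow available right up to euthanasia, and leave the rest unchanged. Check in the first two or three rats that angiotensin alone lowers the transcript against vehicle before using the remainder.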